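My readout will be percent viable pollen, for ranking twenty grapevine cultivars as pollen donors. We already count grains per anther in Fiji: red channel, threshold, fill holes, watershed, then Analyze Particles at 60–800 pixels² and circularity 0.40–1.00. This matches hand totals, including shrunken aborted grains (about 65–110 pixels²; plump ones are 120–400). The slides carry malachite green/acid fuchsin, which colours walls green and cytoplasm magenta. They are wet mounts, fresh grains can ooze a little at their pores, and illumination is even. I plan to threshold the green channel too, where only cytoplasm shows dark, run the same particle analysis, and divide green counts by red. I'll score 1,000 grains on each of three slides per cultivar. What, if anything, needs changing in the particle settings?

Your red-channel settings already match hand totals, so the denominator is sound. The question is whether the same settings select only viable grains in the green channel, where the objects are patches of cytoplasm rather than whole grains.

Even illumination removes the main worry about thresholding across the field. The 800 pixel² ceiling comfortably admits any plump grain, and a circularity of 0.40 should tolerate a rounded protoplast with a small bulge. Three thousand grains give a counting error of about one percentage point at worst, although slides may vary more.

The 60 pixel² floor, though, is low enough to admit shrunken aborted grains, which you want in red but not in green. Empty ones will be invisible there, but any that retain stained cytoplasm could pass. Oozed cytoplasm also stains magenta, and watershed, besides separating touching grains, can cut a droplet away from its parent at the neck. A rounded droplet passes the circularity filter and counts as another viable grain if it reaches 60 pixels². Having no green wall, it should add little or nothing to the red count, so your agreement with hand totals would not expose it. Both errors inflate viability, and because oozing and abortion may differ among cultivars, they could alter the ranking however many grains you score.

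A higher floor should remove most small droplets and remnants, but it must allow for cytoplasm being smaller than the grain. A 120 pixel² grain is about 12.4 pixels across, and losing half a pixel of wall all round leaves about 100 pixels². A floor of 120 would therefore risk rejecting your smallest good grains.

Keep red at 60–800 pixels², set green to 100–800, and leave circularity unchanged. Before fixing that cutoff for all twenty cultivars, check the green outlines by eye on a few fields, including small-grained and oozing samples, to confirm that it drops droplets and keeps plump grains.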